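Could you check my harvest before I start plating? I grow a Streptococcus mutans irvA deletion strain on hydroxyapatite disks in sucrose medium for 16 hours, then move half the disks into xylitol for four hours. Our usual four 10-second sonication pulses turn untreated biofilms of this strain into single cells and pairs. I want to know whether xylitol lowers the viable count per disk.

Keep your four pulses. Extra sonication becomes necessary when xylitol toughens an established biofilm, apparently by inducing a lectin that ties cells to the matrix, so that surviving clumps depress the colony count. That response to xylitol requires irvA, which your strain lacks, and your treated disks should therefore break up as readily as the controls. Sonicate both groups identically, dilute serially and plate. Calculate colony-forming units per disk as colonies multiplied by the dilution factor and suspension volume, divided by the volume plated. Then compare log counts across independent cultures.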